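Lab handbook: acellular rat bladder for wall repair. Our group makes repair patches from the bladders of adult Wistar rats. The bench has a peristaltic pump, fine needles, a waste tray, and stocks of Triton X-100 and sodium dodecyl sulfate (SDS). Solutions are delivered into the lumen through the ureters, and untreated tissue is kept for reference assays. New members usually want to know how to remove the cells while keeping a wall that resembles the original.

Cut off the apex before any detergent enters the bladder. An intact bladder emptying through its urethra fills up, and although this looks helpful for penetration, you should expect two to three times more residual DNA, a thinner wall, and the loss of half or more of the collagen and glycosaminoglycan.

1. Harvest the bladder with both ureters, since these are your inlets. Freeze it at −80°C for at least 24 hours and thaw it at room temperature to help rupture cells.
2. Remove the apex to give the fluid a wide exit.
3. Attach each ureter to the pump with a 26-gauge needle. Leave the outlet unobstructed so that nothing adds backpressure.
4. Start pumping at 3 ml/min and watch the organ. Swelling or pooling means that you must clear or enlarge the opening.
5. Run 1% Triton X-100 for 6 hours to dissolve membranes, deionized water for 1 hour to flush, and 1% SDS for 2 hours to remove remaining cell material.
6. Rinse for 24 hours with deionized water, because leftover detergent kills seeded cells.
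7. Compare a pilot batch with native tissue for DNA, collagen, glycosaminoglycans, DAPI staining and thickness. You want no visible nuclear material and a nearly native matrix. Test an extract for cytotoxicity before seeding.
8. Measure dry weight, because the usual DNA limit of 50 ng/mg refers to dry tissue. Divide wet-weight content by (1 − water fraction), which multiplies it by five at 80% water. A nuclease step may still be needed.
9. If a thin wall still holds nuclei, inspect drainage first, since extra SDS in a filled bladder costs much matrix for little gain. Then use the shortest SDS exposure that clears nuclei.

These settings have limited support, in rat bladders at one flow rate, so run the pilot. They are not established for larger bladders and do not apply to vascular perfusion.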